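A microbiologist who boils spores naturally assumes that the liquid's ultraviolet absorbance measures the dipicolinic acid released. Yet mutants with almost none can read high, because unidentified material absorbs at the same wavelength. Replicates then agree on a wrong answer, as they can whenever a sample contributes its own signal to the target's channel.

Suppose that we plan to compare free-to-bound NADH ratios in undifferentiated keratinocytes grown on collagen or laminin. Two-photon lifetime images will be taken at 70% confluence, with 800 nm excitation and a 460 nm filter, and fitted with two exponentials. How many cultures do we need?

Here too, everything in one channel is credited to one molecule, and replication cannot average away a second contributor. Keratin corresponds to the spores' unknown absorber. It shares NADH's emission band, overlaps mitochondria, and decays in about 1.5 ns, so even an excellent fit counts it as bound NADH. The ratio should read low, particularly on whichever coating yields more keratin.

Estimate replication only after testing the assignment. Interference climbs sharply from about 780 nm, so move to 720–750 nm. Sweep 725–810 nm in keratinocytes and fibroblasts, choosing a wavelength below any keratinocyte-specific rise. Immunoblot keratin on both coatings and, where feasible, silence keratin 14 beside a non-targeting control. Then size the experiment from between-culture variation in amplitude-weighted mean lifetime.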